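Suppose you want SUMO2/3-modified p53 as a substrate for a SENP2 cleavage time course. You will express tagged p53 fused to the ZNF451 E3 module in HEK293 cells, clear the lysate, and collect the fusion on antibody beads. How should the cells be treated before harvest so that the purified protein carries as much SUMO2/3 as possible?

The SUMO2/3 signal on the beads, S, is proportional to the amount of fusion captured times its average modification. The tag signal, T, tracks the amount captured. Thus R = S/T measures modification per recovered fusion.

R reflects SUMO attachment, SUMO removal, conjugate degradation and extraction. If MG132 only blocked conjugate degradation, it could hardly hurt. Yet 20 µM for 4 hours lowers S in this preparation without significantly changing total fusion. It also lowers free SUMO2/3, which might slow attachment.

Because the net effect of proteasome inhibition varies among laboratories, measure it yourself as Q = R(MG132)/R(vehicle).

Extraction still contributes to Q, since the clearing spin removes anything insoluble. To separate that contribution, obtain Q with both standard lysis and hot SDS lysis, diluting the SDS before capture.

The choices follow. Q above 1 justifies the drug. Q below 1 with standard lysis alone calls for hot SDS, though your substrate will have been denatured. If Q is about 1, or below 1 both ways, prepare your substrate without MG132.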